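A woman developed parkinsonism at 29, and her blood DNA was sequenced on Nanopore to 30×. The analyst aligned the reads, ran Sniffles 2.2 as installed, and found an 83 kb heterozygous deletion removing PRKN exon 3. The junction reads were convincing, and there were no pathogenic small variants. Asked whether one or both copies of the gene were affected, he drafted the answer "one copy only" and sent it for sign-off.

The deletion is credible, but the draft should say "undetermined". Above 50 kb, Sniffles requires a deletion's central depth to fall below about 0.66 of its flanking depth. Heterozygous losses sit near 0.5, so uneven coverage can eliminate a larger deletion on the opposite chromosome while this one passes.

Begin by plotting depth across PRKN and several megabases around it, using bins that look steady in normal regions. Copy number is 2 × local depth ÷ diploid baseline. Values near one, three and four suggest deletion, duplication and triplication.

Next, repeat the calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This can restore a rejected deletion, but its false-positive rate is unknown, so require support from depth and junction reads. Large gains may stay uncalled even after realignment. Assess them by depth, and reject calls whose boundaries disagree with it.

If a second variant emerges, phase the pair with reads or optical mapping. Sign off "one copy only" only if the other exons have normal dosage and neither relaxed nor small-variant calling offers a credible second hit.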